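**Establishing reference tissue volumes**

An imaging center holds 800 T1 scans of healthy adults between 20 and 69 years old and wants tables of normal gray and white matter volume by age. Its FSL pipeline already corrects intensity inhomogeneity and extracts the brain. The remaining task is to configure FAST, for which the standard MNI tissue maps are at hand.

The best source of priors is the cohort itself, segmented first without any. MNI priors can distort FAST's tissue proportions even when confined to initialization. Pooling such segmentations preserves part of the distortion, since it is common to them all.

Begin with prior-free, native-space partial volume maps, and screen them for systematic mislabeling. Form five- or ten-year age groups. In each, equalize gray matter intensity, align rigidly to MNI and average. Refine this template through increasingly fine nonlinear registration and reaveraging until successive root mean square differences stabilize. Carry the tissue maps through the final transforms and average each class.

Then resegment every brain with its own group's registered priors (`-A`, with the transform in `-a`). Include `-P`, so that they govern both initialization and final classification.

Judge accuracy against held-out manual labels, using per-tissue Dice overlap and signed volume differences alongside prior-free and MNI-seeded runs. The expected gain over prior-free segmentation lies in gray matter. Evidence for older adults is largely indirect, and diseased brains or other programs require separate validation.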